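A hurried reader of kidney chip data may call a compound harmless because the injury marker KIM-1 stays flat in the outflow. The cells may nevertheless be dying. The marker appears only if they produce it and release it, and some compounds possibly interfere with release.

Screening bacteria on agar containing the polymer levan invites a similar mistake. Colonies that cut the polymer can form cloudy halos, so someone collecting only clear halos discards active clones. Clearing probably takes further digestion. In both assays, the accepted sign requires more than the event of interest.

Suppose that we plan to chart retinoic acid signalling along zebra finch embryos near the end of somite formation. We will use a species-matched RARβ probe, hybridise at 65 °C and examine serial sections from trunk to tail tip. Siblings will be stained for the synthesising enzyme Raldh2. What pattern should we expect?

This map also rests on a downstream response, and will have gaps wherever cells cannot mount it. Signalling is the counterpart of injury or cleavage, and RARβ expression that of shedding or clearing. The analogy cannot locate those gaps, but knowledge of the chick suggests a dark trunk neural tube and a pale tailbud, even if Raldh2 is present. We might then draw the boundary of activity too far forward.

In late chick tailbuds, Crabp2 shows signalling that RARβ misses, perhaps because it uses DR1/DR2 response elements instead of DR5. The finch needs its own test, made in the tailbud itself. Stain for both genes after 24 hours of explant culture with vehicle or RAR and RXR antagonists, beginning at 5 µM. Develop them together, and build the tailbud map from a target that the antagonists suppress.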